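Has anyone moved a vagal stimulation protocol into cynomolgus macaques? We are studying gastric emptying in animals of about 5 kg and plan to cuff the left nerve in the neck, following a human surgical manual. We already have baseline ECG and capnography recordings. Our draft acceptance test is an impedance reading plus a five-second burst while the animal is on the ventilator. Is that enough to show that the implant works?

No, because a cuff holding two nerves could pass that test. In rhesus macaques, the sympathetic trunk generally travels beside the vagus and sometimes inside the same covering. Preserving that covering, as human manuals advise, can trap both and make stimulation speed the heart. The rhesus evidence is limited and may not transfer, so check the anatomy and responses in each of your animals.

1. Expose the vagus by blunt dissection with vessel loops. About 3 cm is used in rhesus.

2. Find the sympathetic trunk with the microscope and track it from one end of the field to the other, because it can join partway. If you see just one cord, consider fusion.

3. Move a separate trunk aside. For a merged one, finely open the common adventitia or epineurium and tease the nerves apart, protecting their fascicles. This matters more than any later measurement.

4. Size the cuff to the isolated vagus, since the 2 mm helix used in larger monkeys may not fit. Place the contacts and then the anchor, confirming that each excludes the trunk.

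5. Check impedance, then establish spontaneous breathing under an agent such as propofol. A ventilator-imposed rate would hide the response.

6. Give biphasic pulses of 100 µs per phase at 30 Hz, climbing from 0.2 mA. Use repeated 30-second trains with at least 30 quiet seconds before and after. Your burst would end well before the roughly 15-second delay expected in rhesus.

7. Calculate 100 × (rate − baseline) / baseline for breathing and pulse. The rhesus benchmark is consistent respiratory slowing beyond 20%, near 1 mA, with minimal cardiac slowing. Do not push for bradycardia. If the heart accelerates, look for trapped sympathetic tissue, reposition and repeat.

8. After about two weeks, look for reduced nasal expired carbon dioxide during 10-second awake trains, stopping at any discomfort.

None of this excludes sympathetic fibers running within the vagus itself.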